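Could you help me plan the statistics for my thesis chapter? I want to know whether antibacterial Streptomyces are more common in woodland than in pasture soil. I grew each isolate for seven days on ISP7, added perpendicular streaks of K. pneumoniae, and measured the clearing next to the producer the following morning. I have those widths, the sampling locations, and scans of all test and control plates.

Most people would count widths above zero and compare the two proportions. That can miss active isolates, because Klebsiella on ISP7 sometimes grows beside Streptomyces yet disappears farther away. If such isolates favor one habitat, the error could create or conceal your difference. Their frequency is not established, so check your own scans.

1. Confirm that producer-free controls of matching medium and age are uniform from tip to tip. Otherwise, repeat with evenly swabbed indicator at 0.5 McFarland.
2. Rescore every streak over its full length, with habitat labels hidden. This matters most. Divide it into normal, reduced and absent growth, counting only reductions beyond the variation among controls.
3. Locate each segment from the producer's edge, take outer minus inner distance, and keep separate totals for reduced and absent growth.
4. Retest isolates whose inhibition increases outward, using fresh inoculum and the opposite stroke direction. A real zone should return at about the same distance.
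5. Count reproducible inhibition at any position as activity, reserving negative calls for streaks that resemble controls throughout. Then compare habitats, allowing for isolates that share a soil sample.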